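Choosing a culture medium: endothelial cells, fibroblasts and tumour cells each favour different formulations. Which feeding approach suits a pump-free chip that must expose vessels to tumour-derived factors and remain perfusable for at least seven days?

I'd use an endothelial medium such as EGM-2 throughout, blend in about one-third tumour-conditioned medium, and drive flow by gravity. Endothelial cells are the fussiest of the three, and fibroblasts and most tumour lines tolerate their medium. Half or more conditioned medium can keep vessels sprouting and widening until perfusion fails.

1. Rinse tumour cells at 70 to 80% confluence and condition endothelial basal medium with 0.5 to 2% serum for 24 hours. Spin, filter, pool and store aliquots at −80 °C.
2. Feed chips complete EGM-2 for 24 hours, then omit VEGF and FGF in both groups, as they can mask the tumour effect. Lining the side channels with endothelial cells around day 2 helps vessels open into them.
3. From 48 hours, feed one part conditioned to two parts fresh medium, keeping the remaining supplements at normal final concentrations. Give controls the same blend made with medium incubated without cells.
4. Replace medium daily, leaving a 5 to 10 mm height difference across the gel and alternating its direction. This levels out quickly once vessels open, so use a rocker if you need sustained flow.
5. Confirm perfusion with fluorescent 70 kDa dextran on day 7 and before adding test agents.

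Potency varies between preparations, so pilot fractions around and below one-third, choosing by perfusion and vessel shape rather than marker expression. Networks can also perfuse with continued VEGF and FGF, so try both schedules, especially if controls perfuse poorly.

If two-way signalling matters, put tumour cells in an adjacent channel and feed everything EGM-2, accepting less control over dose. Should a fibrin gel start dissolving, aprotinin usually helps it last the week.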